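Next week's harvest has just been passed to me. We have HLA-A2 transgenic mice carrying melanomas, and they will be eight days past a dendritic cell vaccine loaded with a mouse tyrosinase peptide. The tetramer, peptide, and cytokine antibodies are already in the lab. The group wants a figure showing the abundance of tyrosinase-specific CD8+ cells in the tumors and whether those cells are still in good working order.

A cell becomes tetramer-positive when its receptors are dense enough, and bind tightly enough, to hold the reagent through washing. It becomes IFN-γ-positive when hours of peptide coax out even a little cytokine. Self-reactive cells newly arrived in a tumor can pass the second test and fail the first. If I used tetramer as my total, weak cells could look fully functional, so I need a different plan.

First, I will draw blood, perfuse to clear circulating cells, and take tumor and spleen. Some spleen will go through the tumor digestion to expose processing artifacts.

Second, I will split every sample. The unstimulated portion gets tetramer, with a separate well for surface receptor levels. The other gets about 1 µg/mL peptide for five hours, with CD107a antibody from the start and brefeldin A after one hour. My gates must admit CD3-low and CD8-low cells, since responders lower both markers.

Third, I will subtract control-tetramer and no-peptide backgrounds, plot the two frequencies together, and divide the tetramer percentage by the IFN-γ percentage. If blood sits near one and tumor falls below it, tetramer is probably missing cells in the tumor. I will not flip that ratio and call it percent functional.

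Fourth, I will run tenfold peptide dilutions, check for a plateau, and scale each curve to its own top dose. A tumor curve that sags at the middle doses means lower functional avidity.

Fifth, I will compare IFN-γ brightness, TNF-α coproduction, and CD107a among IFN-γ producers across tissues. Spleen matters because blood cells may be partly impaired too.

My legend will say that neither assay gives the true total, and that the gap cannot separate low receptor density from low affinity. The expected direction rests on one antigen, model, and time point, with an inferred mechanism. High-affinity or long-exhausted cells could reverse it, so I will measure the gap in these mice.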